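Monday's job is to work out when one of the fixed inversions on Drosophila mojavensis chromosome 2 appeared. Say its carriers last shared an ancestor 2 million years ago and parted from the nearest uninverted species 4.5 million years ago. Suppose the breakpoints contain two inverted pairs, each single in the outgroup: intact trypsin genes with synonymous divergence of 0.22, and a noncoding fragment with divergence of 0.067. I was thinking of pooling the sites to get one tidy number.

Pooling would assume that both pairs were born with the inversion, and the outgroup can't tell me that. On this chromosome, an inversion can break between copies that already exist, so their divergence makes it look too old. I know that age gap hangs on the synonymous divergence of only one gene pair. Still, one inversion can carry old and new duplicates together, so I need to treat mine separately.

The species come first. They put the inversion between 2 and 4.5 million years ago, and each pair has to be judged against that.

I'll use T = K/(2r), with r = 0.0111 per site per million years. The fragment gives about 3 million years. That fits, as segments duplicated by staggered breaks do here. The trypsins give about 10 million, once a family tree confirms that both are co-orthologs of the outgroup gene. That is far outside the interval, and averaging it in would drag my answer upward.

I'll report 2 to 4.5 million years, with 3 million as the working estimate, and give the trypsin duplication its own line.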